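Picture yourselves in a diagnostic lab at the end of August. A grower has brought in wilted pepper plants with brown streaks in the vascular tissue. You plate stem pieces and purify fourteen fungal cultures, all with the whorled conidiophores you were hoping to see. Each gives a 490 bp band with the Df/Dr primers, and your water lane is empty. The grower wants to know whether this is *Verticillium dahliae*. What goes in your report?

For now, you write "presumptive *V. dahliae*; *Gibellulopsis nigrescens* not excluded". That second fungus also lives on pepper, looks similar, and can readily give the very same band. Your host, your microscope and your gel can therefore all agree on the wrong name. Even *V. isaacii* and *V. longisporum* A1/D1 can amplify, and an empty water lane tells you nothing about specificity.

You earn the name by sequencing. Amplify ITS from all fourteen cultures with ITS1/ITS4 and get clean reads. Align them with authenticated references for the ten *Verticillium* species and *G. nigrescens*, trim to equal length, and build a bootstrapped tree rooted on *Gibellulopsis*. Please don't copy the top database hit, because its label may mislead you.

Then run A1f/A1r, since one lineage of the hybrid *V. longisporum* carries *V. dahliae*-type ITS. Report *V. dahliae* when an isolate groups with that species and lacks the 310 bp A1 band that your positive control shows.

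Will Df/Dr cross-react in your hands? The evidence is limited and conditions may matter, so try it on known *G. nigrescens* DNA.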